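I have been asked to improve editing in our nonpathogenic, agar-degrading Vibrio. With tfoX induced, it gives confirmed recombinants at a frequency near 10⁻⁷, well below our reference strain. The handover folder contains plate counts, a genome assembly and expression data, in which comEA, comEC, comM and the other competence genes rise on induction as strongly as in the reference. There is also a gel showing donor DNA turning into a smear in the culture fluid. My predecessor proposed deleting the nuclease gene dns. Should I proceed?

I should delete dns as proposed. I would first try expressing qstR alongside tfoX if a shortage of QstR might be leaving the uptake and integration genes silent. Here, however, comEA, comEC and comM all induce normally, and they need QstR to do so. That regulator is doing its job, while the smear points toward donor destruction. I will make the deletion, confirm it by PCR, and transform mutant and parent with equal amounts of DNA. Resistant colonies per viable cell across replicates will show whether it helped.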